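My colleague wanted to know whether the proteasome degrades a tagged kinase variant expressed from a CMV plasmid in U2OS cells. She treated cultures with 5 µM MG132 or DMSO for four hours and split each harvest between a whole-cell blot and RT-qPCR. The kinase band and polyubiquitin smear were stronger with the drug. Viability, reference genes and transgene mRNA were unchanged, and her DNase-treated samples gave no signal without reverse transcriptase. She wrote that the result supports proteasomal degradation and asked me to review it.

Her reading is sound. An inhibitor blot becomes misleading when the drug also changes the supply of message. After a long exposure at a high dose, a transcript can decline even under a constitutive promoter, pulling protein down severalfold and reversing the expected accumulation. In other systems, MG132 increases CMV-driven expression and can imitate stabilization.

Neither happened here. The transgene mRNA was unchanged in the very harvests she blotted, and her controls show that she was measuring RNA against stable references. The stronger band therefore cannot be attributed to a change in transcript abundance. The polyubiquitin smear shows that the drug worked, and the cells stayed healthy.

She should go ahead with the ordinary analysis, normalizing each band to total protein and reporting the MG132-to-DMSO ratio across independent repeats. There is no reason to redesign the treatment or investigate the promoter. Her wording, that the result supports proteasomal degradation, can stand. Since MG132 also inhibits some other proteases, the usual confirmation with epoxomicin would strengthen the claim.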